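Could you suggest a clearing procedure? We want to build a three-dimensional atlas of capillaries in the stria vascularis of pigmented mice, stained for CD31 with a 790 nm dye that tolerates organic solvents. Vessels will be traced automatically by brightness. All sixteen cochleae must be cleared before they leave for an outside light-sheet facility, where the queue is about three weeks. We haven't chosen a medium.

The detail I'd plan around is that pigmented tissue will sit in a liquid for weeks before anyone measures its light. A sample's own optical properties can drift, and the instrument assigns that drift to your target. Microbiologists meet this when bacteria lighten a coloured wood extract as they grow, so that their cultures appear to have grown less than they have.

In your case, the changing material is the stria itself, and the known drift is upward. After one to two weeks in dibenzyl ether, a common choice, it develops nonspecific fluorescence at 647 and especially 790 nm. We don't know why, but it can exceed real staining, however well the dye survives. Your software could merge capillaries or trace false ones.

Since you can't image within a week, use ethyl cinnamate. On limited evidence, signal and background remain stable in it for several weeks. It leaves more pigment, so first confirm that your capillaries are visible in a trial specimen. Dehydrate in 20, 40, 60, 80 and 100% ethanol for an hour each, then in fresh 100% overnight. Transfer directly to ethyl cinnamate at least overnight, and store dark at room temperature alongside controls without primary antibody. Never rock the samples, as this can rupture the organ of Corti.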